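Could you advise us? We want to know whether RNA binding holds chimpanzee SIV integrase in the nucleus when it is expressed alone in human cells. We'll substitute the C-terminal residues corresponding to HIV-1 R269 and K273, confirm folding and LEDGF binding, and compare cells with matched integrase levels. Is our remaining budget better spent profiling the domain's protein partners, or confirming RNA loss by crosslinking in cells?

Most people would worry about poor mutant expression, but matching the levels covers that. My concern is that one alteration stands in for the loss of one activity. Where several activities depend on the same structure, they fail together, and the one you named looks more important than it is.

Yeast offers an example. Deleting the adhesin FLO11 makes colonies smooth, but also shifts many genes that another smooth mutant leaves alone, possibly through signalling. Used by itself, it exaggerates what smoothness does.

Your mutant could likewise exaggerate what RNA does. In HIV-1, R269A/K273A and K264A/K266A weaken binding to the nuclear protein INI1/SMARCB1 about as much as to RNA, which folding, catalysis and LEDGF tests cannot reveal. For your SIV protein, that overlap is only a suspicion.

So profile partners, starting with INI1 residues 183–304. Establish whether your wild-type domain binds it, then measure the mutant's INI1 and RNA binding side by side in about 100 mM NaCl. Confirm with full-length protein. If both fall, don't attribute a change in location to RNA alone.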